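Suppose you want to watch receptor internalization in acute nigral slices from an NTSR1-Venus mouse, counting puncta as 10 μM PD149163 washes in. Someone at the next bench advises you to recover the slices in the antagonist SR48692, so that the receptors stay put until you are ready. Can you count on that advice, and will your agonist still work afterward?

Your agonist will work. Expect puncta to climb above controls in roughly half an hour. But you won't get a clean starting image, because these slices have puncta before stimulation, with or without antagonist. So always measure each slice against its own initial count.

Nobody has established that pretreatment beats ordinary recovery. Try 1 μM, withdraw it at imaging, and compare blind with ordinarily recovered slices from the same mice. Keep it if responses are consistently larger, or baselines fall while responses stay as fast and as large. Otherwise, leave it out.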